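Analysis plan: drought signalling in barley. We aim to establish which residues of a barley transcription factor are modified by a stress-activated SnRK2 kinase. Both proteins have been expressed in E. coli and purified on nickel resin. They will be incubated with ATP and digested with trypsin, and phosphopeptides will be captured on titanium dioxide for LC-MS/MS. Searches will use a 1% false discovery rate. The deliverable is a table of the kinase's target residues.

A table of every confident site could credit SnRK2 with phosphate it never added. Bacterially made substrate can yield sites without kinase, possibly as many as half the list, and search statistics say nothing about their origin.

We will therefore run three complete reactions and three containing only ATP and the same substrate batch. All six will receive equal β-casein spikes, then identical digestion, enrichment, measurement and searching, with controls injected first. Replication is essential because background sites come and go between runs.

For each site, we will pool the covering peptides and count detections per condition. We will also extract peak areas from all six runs, whether or not the peptide was identified, and normalise them to β-casein.

Sites recurring with kinase and absent from controls will be called kinase-dependent. Sites shared with controls will qualify only if their increase clearly exceeds replicate scatter. Unchanged sites will remain unattributed.

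Reports of this background differ between laboratories, so we will measure ours and print the control results beside each site.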